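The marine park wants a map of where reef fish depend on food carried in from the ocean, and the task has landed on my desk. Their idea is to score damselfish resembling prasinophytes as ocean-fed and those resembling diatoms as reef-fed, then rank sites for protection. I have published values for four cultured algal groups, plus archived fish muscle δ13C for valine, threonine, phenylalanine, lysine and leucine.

The whole ranking rests on telling diatoms from prasinophytes, and my archive lacks isoleucine. That pair can be separated without lysine, but I expect overlap without isoleucine, so I could end up mapping noise. Since the evidence comes from a single library, I'll cross-validate a discriminant model of the cultures with and without isoleucine, subtracting each sample's panel mean afresh, and inspect that pair's errors. If they blur together, I need isoleucine measured in the fish before scoring sites this way. Pooling the two would remove the very distinction the park wants mapped.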